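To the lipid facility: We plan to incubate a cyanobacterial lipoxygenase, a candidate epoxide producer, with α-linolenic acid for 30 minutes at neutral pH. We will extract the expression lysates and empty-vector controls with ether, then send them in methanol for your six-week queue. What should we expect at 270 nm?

Host enzymes are the usual concern with lysates, but your empty-vector controls cover those.

We would look instead at the long stay in a solvent that can react. A mixture that is still chemically active arrives at the detector with less of what you made and more of what that turns into. Concentrated oxyhaemoglobin, for instance, can lose binding to a partner during one cold night without reductant, probably through oxidants that it generates itself.

Here methanol could consume leftover epoxide, so alongside the diols you may see two peaks that look like new enzyme products. We can't promise that for your enzyme. However, the 15,16-epoxytriene from your substrate is apparently far more durable than leukotriene A4, with some surviving this incubation and extraction, and methanol gradually converts it to a 1:1 pair of 9-methoxy-16-hydroxy acids.

Please put half of each extract in dry acetonitrile under argon at −80°C. As that storage is unvalidated, we will also run one sample fresh. A methoxy pair accumulating only in the methanol half would indicate surviving epoxide.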